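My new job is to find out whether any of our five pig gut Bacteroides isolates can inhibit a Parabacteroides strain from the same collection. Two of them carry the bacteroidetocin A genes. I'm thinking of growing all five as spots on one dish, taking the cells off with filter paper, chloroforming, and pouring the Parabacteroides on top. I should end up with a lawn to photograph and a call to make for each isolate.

I can't simply look for halos. Bacteroidetocin A producers often leave ragged patches after blotting, sometimes far away, so I could credit the wrong isolate. I'll plate the two likely producers separately and mark everyone's footprints.

Any irregular clearing means testing each possible source alone on duplicate plates, with a producer-free plate handled identically. If that blank has holes, I'll fix my technique. If nothing clears, the patch stays unconfirmed, while tidy zones get ordinary scores. If patches return only with one isolate, I'll call it inhibitory and keep it on its own plates.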